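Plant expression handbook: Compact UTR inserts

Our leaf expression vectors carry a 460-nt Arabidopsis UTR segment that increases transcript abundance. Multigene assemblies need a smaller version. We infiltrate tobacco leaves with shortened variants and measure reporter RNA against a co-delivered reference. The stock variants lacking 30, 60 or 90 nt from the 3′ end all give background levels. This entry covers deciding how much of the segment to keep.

1. Predict the fold before ordering more variants. The stock deletions may all leave part of a dispensable domain that mispairs with the core, so they cannot establish that the tail is required.

2. Remove that whole domain, placing several endpoints 5–10 nt apart just past its inner edge. Deeper cuts can restore activity, whereas repeat infiltrations only retest the same remnants.

3. Score each variant as (variant − no insert)/(full segment − no insert). Base the cutoff on control scatter, because leaves vary.

4. Keep the shortest reproducibly active variant, even if longer ones fail. Its activity shows that the missing sequence is dispensable here, and active neighbors strengthen the case.

5. Stop when further cuts, including removal of the next whole domain, stay inactive. How often recovery occurs is unknown, and without it the original boundary stands.

6. Map the 5′ side likewise and test both trims together, since the ends may be redundant.

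7. Compare the core with the full segment in each destination vector, because a new position may require flanking sequence.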